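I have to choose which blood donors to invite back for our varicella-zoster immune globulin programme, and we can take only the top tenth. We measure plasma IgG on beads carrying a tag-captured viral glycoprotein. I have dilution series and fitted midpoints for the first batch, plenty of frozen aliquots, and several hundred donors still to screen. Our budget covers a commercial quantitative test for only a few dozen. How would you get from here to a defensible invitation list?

Different donors' plasmas can level off at bead signals that are orders of magnitude apart, so a reading near the top of one donor's curve can still indicate antibody level. A fitted midpoint, or EC50, throws that information away. Sorting by it could fill your appointments with weak donors whose low curves happen to decline late.

1. Pick a few dozen samples covering weak to strong responses. Run eight fourfold dilutions starting at 1/25, in replicate, with antigen-free beads in every well. Reuse existing runs that meet these conditions.

2. Draw the curves on shared axes without converting them to percentages. This is the deciding step. If the plateaus are far apart, stop sorting by midpoint and do not constrain the fits to one maximum. If they coincide and the curves mainly shift sideways, your midpoints are reasonable.

3. Subtract the antigen-free signal and compute each curve's area over the same log-dilution span.

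4. Also compute log(antigen-bead signal / antigen-free signal) at one dilution with near-maximal signal and tight replicates. Try 1/100 first, because more concentrated plasma can be noisier and may suppress the signal through a prozone effect.

5. Include a titrated positive pool on every plate, so that you can follow drift and calibrate against a reference standard.

6. Spend your commercial tests on this panel. Calculate Spearman correlations with area, single-dilution score and EC50. The approach rests on limited evidence from one format, and the reason plateaus differ is unknown, so this local check matters.

7. Inspect the upper end of each plot, where your invitations will be decided. If strong donors bunch at a single bead or detector limit, dilute them further.

8. If the single dilution performs as well as area, screen everyone that way. Otherwise, keep titrating. Invite the highest tenth on the validated score, treating it as a semiquantitative ranking rather than a concentration.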